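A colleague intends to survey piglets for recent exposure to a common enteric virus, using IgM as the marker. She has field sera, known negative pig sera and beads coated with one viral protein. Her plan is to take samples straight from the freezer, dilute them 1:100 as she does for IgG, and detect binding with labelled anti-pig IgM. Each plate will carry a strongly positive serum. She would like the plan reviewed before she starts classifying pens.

The part I would revisit is the serum preparation, because newly exposed piglets may have only a little IgM. In mouse bead assays, active complement in unheated serum lowers readings roughly two- to tenfold at 1:20, and weak IgM is called negative. Diluting further restores abundant IgG but does not recover that IgM. If pig serum behaves similarly, a dilution inherited from IgG work could make recently exposed pens look clear. Her control would not reveal this, since strong sera remain positive while suppressed.

I recommend one comparison plate before the survey.

1. Choose known negatives and sera expected to be weak, ideally early bleeds from piglets with a known exposure.
2. Split each serum. Heat one portion once at 56°C for 30 minutes and dilute it 1:20. Leave the other unheated and dilute it 1:100 as planned.
3. Assay both sets together on that plate.
4. Set an IgM cutoff for each preparation from negatives handled in exactly the same way. If she adds IgG, it needs its own cutoffs. Heating raises cutoffs in the mouse assay, so applying an unheated one to heated samples risks false positives.
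5. Compare how clearly the weak sera stand apart from their matching negatives. Higher raw fluorescence alone does not answer the question.

Is heating sure to help her? No. She can rely on the effect in pooled C57BL/6 mouse sera with one viral antigen on Luminex beads, where heated serum at 1:20 reveals IgM that an unheated dilution series misses. It isn't established for pigs or for her antigen, and results differ between labs. For this survey it is worth trying, and the comparison plate tells her whether her routine is losing sensitivity.

If the heated portions give the clearer separation, she should classify every pen using heated serum at 1:20 and the cutoff from heated negatives.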